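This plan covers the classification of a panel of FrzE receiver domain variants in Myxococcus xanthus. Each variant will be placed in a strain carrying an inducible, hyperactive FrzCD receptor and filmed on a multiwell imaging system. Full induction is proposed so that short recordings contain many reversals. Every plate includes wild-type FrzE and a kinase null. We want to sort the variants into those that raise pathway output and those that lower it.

Classify each variant from a full induction series, and withhold the label of low output until a weakened pathway has been tested. The receiver domain restrains signaling. Losing that restraint while the receptor is hyperactive can nearly abolish reversals, so a ranking at full induction could group the most active variants with the null.

Induction will run from zero through the level at which the wild-type control plateaus, with close spacing around half that level. Because expression may leak, each variant will also be measured with only the normal receptor. Rates will be reversals confirmed by a FrzS pole switch divided by tracked time, and fitted curves will be allowed to fall.

Variants that exceed the control under weak activation but drop below it under strong activation will be provisionally scored as having lost inhibition. Every rarely reversing variant will then be retested at full induction without the amplifier FrzZ. Recovery toward the rate of the matching frzZ deletion control will support excess signal. Low rates throughout, without rescue, will support insufficient signal. These assignments are genetic inferences, as the mechanism of collapse is unresolved.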